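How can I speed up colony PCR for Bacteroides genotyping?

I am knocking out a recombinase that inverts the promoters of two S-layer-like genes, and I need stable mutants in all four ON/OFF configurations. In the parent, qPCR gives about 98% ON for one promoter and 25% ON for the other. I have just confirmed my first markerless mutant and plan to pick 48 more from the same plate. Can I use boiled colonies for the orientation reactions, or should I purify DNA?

That 98% matters much more than your DNA preparation. Boiled colonies are usually fine, but your mutants keep whichever orientations they had at deletion. If the promoters behave independently, OFF/ON makes up only 0.02 × 0.25 = 0.005 of the population. The number of independent clones needed for a 95% chance is ln(0.05)/ln(1 − p), so you are looking at around 600. Your 48 are probably close relatives and could easily be identical.

Use the mutant you already have, lend it the recombinase for a while, and take it away again. When the gene is carried on a plasmid, the usual lopsidedness can disappear.

1. Put the complete gene and a promoter that works in your host into a replicating E. coli–Bacteroides shuttle vector. Stay away from integrating vectors, since you need to lose this one.
2. Mate it in and keep the antibiotic on.
3. Check orientations next to your mutant and the wild type. Wait for healthy signals in both directions at both promoters, growing longer or tuning expression as needed.
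4. Subculture several independent tubes in drug-free medium. Plate, patch with and without drug, and keep going until you have enough sensitive colonies.
5. Genotype both switches and put your early frequencies into the formula. Around 30 colonies will do for a configuration at 10%.
6. Restreak a few independent clones of each configuration. Use PCR to confirm that vector and recombinase are gone, then retype after passage. If they still flip, suspect another recombinase.

Before phenotyping, sequence the switches for extra inverted repeats, measure both genes' RNA in every configuration, and see whether any strain sinks in the tube, which would mislead your OD readings.

This has only been shown for one enzyme in one species, and higher expression is just a possible explanation, so let step 3 tell you whether it is working. If you cannot shed the plasmid or find a configuration, make that strain by allelic exchange.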